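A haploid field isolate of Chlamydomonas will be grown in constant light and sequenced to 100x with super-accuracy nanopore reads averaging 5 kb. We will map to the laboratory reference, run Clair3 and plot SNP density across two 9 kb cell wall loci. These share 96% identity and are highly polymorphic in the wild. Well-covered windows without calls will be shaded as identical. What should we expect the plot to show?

The plot assumes that reads reach the right member of a similar pair, even when the sample resembles neither closely. Where that assumption fails, each position receives testimony from two places, and a real difference may be too diluted to register.

Expect many SNPs, but possibly also false gaps where one wall locus has lent reference-like bases to the other. The shading would then exaggerate identity, even beside correct calls. Bacterial repeats can behave this way, but whether these algal loci do needs checking.

Good coverage cannot validate a blank window, since swapped reads still count towards depth. Leave such windows unresolved until you have done the following.

1. Plot allele fractions for both loci beside a single-copy control, and flag excess mixtures.
2. Compare calls from Medaka with the matching model, whose advantage rests on sparse bacterial evidence.
3. Count reads running well into unique flanks, and derive each locus from them. Mixtures caused by mismapping should clear.
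4. Shade only windows where those reads almost uniformly support the reference.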